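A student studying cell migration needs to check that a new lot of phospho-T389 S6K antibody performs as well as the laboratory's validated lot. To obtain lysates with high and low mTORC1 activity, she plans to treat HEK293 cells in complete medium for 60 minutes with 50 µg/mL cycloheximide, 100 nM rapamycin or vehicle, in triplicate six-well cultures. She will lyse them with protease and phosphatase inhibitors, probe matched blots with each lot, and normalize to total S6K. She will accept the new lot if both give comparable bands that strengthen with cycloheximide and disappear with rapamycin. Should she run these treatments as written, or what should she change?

The treatment most likely to raise an eyebrow is cycloheximide, since a translation inhibitor might be expected to quiet a growth pathway. Its effect here runs the other way. Blocking protein synthesis spares intracellular amino acids and allows the short-lived inhibitor REDD1 to decay, both of which favor mTORC1 activity. The proposed dose and hour of exposure are appropriate for raising T389 phosphorylation, and 100 nM rapamycin should essentially abolish it over the same period.

A more substantial question is headroom, because HEK293 cells in complete medium already have active mTORC1. The increase may therefore be smaller than it would be in starved cells, but ordinary culture does not usually drive S6K phosphorylation to its ceiling. The basal signal is also what makes the rapamycin response visible. Since both lots see the same lysates, a modest induction would appear with the validated antibody too, and could not reasonably be blamed on the new one. A starvation step is unnecessary.

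Normalization could mislead if cycloheximide depleted total S6K, but the protein is long-lived relative to a one-hour treatment. Phosphorylation slows its migration somewhat without preventing quantification. Loss of phosphate during lysis is covered by the inhibitors, and triplicate cultures are sufficient for a reagent comparison.

As for specificity, an antibody that recognized unphosphorylated S6K would retain its band after rapamycin, as would one binding most unrelated proteins, so the acceptance rule catches the failures that matter. An additional rapamycin-sensitive band near 85 kDa would be the longer S6K1 isoform and should appear with both lots. Matched blots would likewise expose any substantial loss of sensitivity.

She should run the treatments as written and apply her stated acceptance criterion. I am confident that the design is a sound test of whether the new lot matches the validated one.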